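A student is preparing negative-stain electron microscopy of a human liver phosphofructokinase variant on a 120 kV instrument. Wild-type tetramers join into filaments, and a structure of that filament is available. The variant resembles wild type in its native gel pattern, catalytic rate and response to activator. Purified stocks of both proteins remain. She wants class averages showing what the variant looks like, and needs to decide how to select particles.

Start from what produces each signal. A rate comes from working active sites, so if free tetramers catalyze and respond to activator, normal kinetics cannot establish polymerization. A gel band comes from whatever holds together in the gel, which need not be a long filament. An image records what survives dilution, adsorption and staining. A weakened contact could therefore leave both assays normal while the grid holds almost only free tetramers, which a filament tracer would skip. The plan must rest on clues closer to the contact itself.

1. Locate the substitution in the filament structure. Count it as an interface residue if it touches a neighbor, reorients on assembly or supports backbone contacts.

2. Melt both proteins side by side, with a nonpolymerizing control if available. Calculate ΔTm = Tm(variant) − Tm(wild type). For enzymes whose autoinhibition is relieved by heat, also compare half-activation temperatures after preheating. A drop of several degrees is a warning, but there is no cutoff, because a destabilized domain also lowers these values.

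3. If the interface is altered, especially with negative ΔTm, pick free tetramers first. This choice matters most. Use a tetramer-sized blob and a box 1.5–2 times its longest axis. Add a larger pick for pairs, and impose no helical symmetry.

4. Examine raw images and reference-free classes, adding tracing only if filaments appear. If they are missing, check wild type stained at the same concentration in the same buffer. Mass photometry or a concentration series helps separate weak association from grid damage.

5. Repeat for each ligand after checking solubility, since a ligand may bring back short filaments or precipitate the protein.

Some interface variants still polymerize. The imaging support is preliminary and comes from cryo-EM of another enzyme, so her own screen must settle the workflow.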